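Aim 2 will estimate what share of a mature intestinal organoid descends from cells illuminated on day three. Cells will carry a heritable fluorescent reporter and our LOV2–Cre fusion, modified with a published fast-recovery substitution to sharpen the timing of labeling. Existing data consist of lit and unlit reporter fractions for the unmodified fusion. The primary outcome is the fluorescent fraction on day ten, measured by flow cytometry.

We will not reuse the parent's background, because recovery mutations often raise dark activity, and accumulated excisions would be miscounted as descendants of illuminated cells. Since the evidence is limited and varies between laboratories, we will first compare several variants with the parent, lit and unlit, through day ten. Dark fractions will be reported separately, and leaky or unresponsive variants excluded. Shutoff will be estimated in the fusion by varying the gaps between pulses, as it may accelerate far less than in isolated LOV2. If no variant qualifies, we will retain the parent.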